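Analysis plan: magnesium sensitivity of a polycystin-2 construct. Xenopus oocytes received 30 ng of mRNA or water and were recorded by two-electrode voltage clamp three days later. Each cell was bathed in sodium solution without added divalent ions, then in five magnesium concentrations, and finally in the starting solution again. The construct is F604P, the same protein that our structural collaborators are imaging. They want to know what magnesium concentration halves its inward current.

A three-day incubation is a problem when the target is wild-type polycystin-2, which can remain silent through day 5 and calls for about 90 ng and seven days. F604P misleads when it stands in for that channel, since the two can respond to polycystin-1 in opposite directions. Here F604P is itself the protein of interest, and it conducts after an ordinary incubation. The existing dose and recording day are appropriate, so the standard analysis will proceed.

1. We will exclude cells with an unstable baseline or poor recovery after washout, using limits fixed before fitting.
2. We will read end-of-step current at −80 mV and subtract the mean from same-batch water controls in the matching solution.
3. We will divide each value by that cell's corrected current without magnesium.
4. We will fit each cell with I/I₀ = 1/[1 + ([Mg]/IC₅₀)^h], where h is the Hill coefficient, and inspect the residuals.
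5. We will report the geometric mean IC₅₀ with its confidence interval, labeled as a property of F604P at that voltage.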